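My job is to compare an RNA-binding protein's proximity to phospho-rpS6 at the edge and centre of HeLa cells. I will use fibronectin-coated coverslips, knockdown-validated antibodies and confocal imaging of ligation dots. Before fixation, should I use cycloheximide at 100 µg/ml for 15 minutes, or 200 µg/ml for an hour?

Antibody specificity is the usual worry, but the knockdown validation covers that.

The real choice is how hard to push living cells, which may answer a stronger intervention by shutting down the process of interest. Primary vessel cells come to mind: extra plasmid doesn't reliably raise expression, probably because they mount a defence against foreign DNA.

Here the extra drug could cost me dots, making an occupied region look empty. A stronger elongation block need not retain regulatory proteins. The hour-long treatment, like emetine, can lower this signal while inducing eIF2α phosphorylation. That marker indicates initiation arrest, so the cells have probably left their normal state.

I'll take 100 µg/ml for 15 minutes at 37 °C and fix immediately. I'll run vehicle alongside and blot for phosphorylated and total eIF2α, proceeding only if counts match vehicle and phosphorylation remains at baseline.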